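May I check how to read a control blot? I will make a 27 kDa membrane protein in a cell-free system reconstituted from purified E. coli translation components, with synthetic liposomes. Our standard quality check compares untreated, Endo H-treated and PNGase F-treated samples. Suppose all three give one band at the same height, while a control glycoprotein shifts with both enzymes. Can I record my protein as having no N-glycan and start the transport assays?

Record it as having no N-glycan and go ahead. Three level bands are exactly what this preparation should give, and the shifted control shows that both enzymes were active.

Matching bands need more care when a protein once carried an N-glycan and the question is whether a final sugar remains. There, an Endo H product can run slightly above the PNGase F product, as seen on limited evidence in fly rhodopsin. The GlcNAc left by Endo H is the likely reason, although the conversion of asparagine to aspartate by PNGase F could also explain it. In that setting you would first establish that your gel separates the two products.

Your protein, however, will be made by purified bacterial translation components with no glycosylation machinery. Endo H has no glycan to trim, and PNGase F has no glycosylated asparagine to convert, so both leave the protein unchanged. You need neither a mixed-digest lane nor mass spectrometry to answer this question. Accept the blot at face value and start the transport assays.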